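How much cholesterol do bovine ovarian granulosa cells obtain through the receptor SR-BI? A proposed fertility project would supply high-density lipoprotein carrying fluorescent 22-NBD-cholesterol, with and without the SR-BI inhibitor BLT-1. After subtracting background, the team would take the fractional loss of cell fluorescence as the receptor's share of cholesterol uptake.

Write control fluorescence as k(B + R), where k is brightness, B is blockable probe uptake and R is the remainder. Inhibition leaves kR, so the fractional loss is B/(B + R). Both terms belong to the probe.

In Caco-2 intestinal cells fed taurocholate micelles, BLT-1 gives about zero for NBD but above half for 21-methylpyrenyl-cholesterol. Should granulosa cells behave similarly, NBD would hide the effect.

NBD needs checking locally, since labs' results conflict and deleting SR-BI can lower its uptake in mouse macrophages. Pilot both probes at 5 µM, with and without BLT-1, and adopt one whose response shrinks after SR-BI knockdown.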